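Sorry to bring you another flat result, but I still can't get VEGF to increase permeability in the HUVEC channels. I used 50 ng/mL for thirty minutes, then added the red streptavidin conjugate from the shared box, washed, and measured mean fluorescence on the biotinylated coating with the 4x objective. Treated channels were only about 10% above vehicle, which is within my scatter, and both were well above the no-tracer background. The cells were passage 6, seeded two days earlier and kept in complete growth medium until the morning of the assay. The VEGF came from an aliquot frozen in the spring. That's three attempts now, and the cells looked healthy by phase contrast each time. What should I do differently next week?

My best bet is that baseline leak is hiding the response. Your vehicle signal is high, two days is young for a barrier, and a 4x mean dilutes small junctional leaks. Next week, run vehicle, VEGF and thrombin (1 U/mL for 10 minutes) with these changes:

1. Give the cells three to four days at confluence, feeding at least daily, and use passage 3 or 4 if available.
2. Remove VEGF from the medium the evening before, since many complete media contain it and can blunt the response. Keep about 2% serum, as harsh starvation causes leaks.
3. Apply tracer for only one to two minutes, then wash gently with warm buffer containing calcium and magnesium, and fix. Check the shared tube's label too, and use a small dye conjugate at about 25 µg/mL. Phycoerythrin may be too bulky for small gaps. Streptavidin Qdots appear to cross through the cells in some endothelial cultures, so they could raise your vehicle signal even with tight junctions.
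4. Image at 20x or 40x with VE-cadherin staining, and measure tracer-positive area using one threshold throughout. Junctional leaks give lines and corner spots, whereas diffuse signal sparing the nuclei suggests tracer entering or crossing cells.
5. Include fresh VEGF-A165 alongside your aliquot.

If thrombin works and both VEGFs fail, check phospho-ERK at 5 to 10 minutes, and try another HUVEC lot if it doesn't rise. If thrombin is also flat, the monolayer or tracer is still the problem. Any fixed channels you've kept are worth reimaging at 20x first, as the effect may already be there.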